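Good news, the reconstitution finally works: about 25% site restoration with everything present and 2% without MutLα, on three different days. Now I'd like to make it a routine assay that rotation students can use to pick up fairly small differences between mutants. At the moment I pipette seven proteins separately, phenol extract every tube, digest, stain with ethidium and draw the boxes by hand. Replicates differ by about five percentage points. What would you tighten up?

Start with a master mix, because seven small additions are probably your biggest source of scatter. Combine everything except the protein under test, keep transfers at 2 µL or more, and start reactions with DNA at timed intervals. Use single-use aliquots from one set of preps, and equalize storage buffer across tubes.

Next, replace phenol with an SDS, EDTA and proteinase K stop followed by magnetic bead or column cleanup, checking once that both methods agree. Digest with excess enzyme and include a homoduplex to show that cutting is complete. Post-stain with SYBR Gold, avoid saturated pixels, and use an ImageJ macro with fixed lane widths and baseline rules to calculate product over total DNA per lane.

For small differences, the reaction also has to be off its plateau. Run one time course and one titration of the protein being compared, then choose conditions where wild type gives about 15% and halving the protein clearly lowers it. Put duplicate wild type and a lane without MutLα on every gel, and compare within days over three or four days. Check once without polymerase too, since MutLα nicks can make some unrepaired sites cuttable (notably +T with PstI), and if that exceeds your 2%, subtract a no-polymerase blank for each mutant. Confirm any subtle mutant with a second prep, since concentration errors look just like mild defects.

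If scatter stays above about two points, split one finished reaction into four workups. Disagreement implicates cleanup, digestion or imaging, while agreement points back to reaction setup.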